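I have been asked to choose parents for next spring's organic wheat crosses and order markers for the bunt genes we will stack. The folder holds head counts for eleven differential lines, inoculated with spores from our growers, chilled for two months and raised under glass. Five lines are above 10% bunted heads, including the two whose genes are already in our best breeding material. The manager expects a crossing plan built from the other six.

I should keep all five genes as candidates until field results are in. The crossing plan depends on which genes are really overcome, and the 10% cutoff does not carry over to chilled, glasshouse-grown plants. That treatment can defeat resistance that works outside, so I could spend years replacing two useful genes. Normal checks would not warn me, and no single correction fits every gene.

This autumn I will coat all eleven lines and both checks with the same spores at 0.75 g per 100 g of seed. They go into soil at 5–10 °C, in two randomized blocks of about 140 plants per plot, with a repeat next year. I will drop a gene only if 100 × bunted heads / total heads repeatedly exceeds 10 there, and distrust passes if the susceptible check is under 50%.

Meanwhile, I can pair each doubtful gene with one that held indoors and postpone the final marker order. Evidence on which genes shift is thin, so my own paired scores must settle that.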